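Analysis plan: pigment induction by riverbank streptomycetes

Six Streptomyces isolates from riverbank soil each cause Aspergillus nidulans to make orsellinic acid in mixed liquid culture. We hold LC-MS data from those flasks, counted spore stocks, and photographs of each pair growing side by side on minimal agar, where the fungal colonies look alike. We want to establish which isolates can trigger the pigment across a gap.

Isolates will be classified only against sparse mycelium. The existing photographs will not count as negatives, because even minimal agar supports dense growth in which induction is barely visible. The likely reason is that more biomass leaves less inducer per cell.

1. We will pour agar with no added carbon or nitrogen, containing 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. This is the essential step, since it makes the fungus spread thinly.

2. Food will be supplied in two opposing 15 mm wells. One will hold Aspergillus minimal agar with 1% glucose, 10 mM nitrate and required supplements. The other will hold M79 agar for the bacterium. Because no best spacing is established, we will try several.

3. Each plug will receive 1 µL of spores, at 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for the bacterium. Fungus-only plates will test for starvation pigment, and we will not enrich the agar as a precaution against it.

4. After about seven days at 30°C, a provisional positive will require yellow in the thin mycelium facing the bacterium before contact, with the far side and controls uncoloured. Weak responses will be retested at lower fungal density.

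5. To exclude fine or buried hyphae bridging the gap, we will repeat positives with the bacterium enclosed in dialysis tubing, expecting fainter colour.

6. We will cut a grid of 1 cm squares across both colonies and extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20). Absorbance at 400 nm will be compared by rank correlation with orsellinic and lecanoric acid measured by LC-MS.

Support for this layout is qualitative, comes from one pairing, and does not separate density from direct nutrient effects. We will therefore run uniform minimal plates in parallel to check its benefit. Our conclusions will apply to plates and will not establish signalling in soil.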